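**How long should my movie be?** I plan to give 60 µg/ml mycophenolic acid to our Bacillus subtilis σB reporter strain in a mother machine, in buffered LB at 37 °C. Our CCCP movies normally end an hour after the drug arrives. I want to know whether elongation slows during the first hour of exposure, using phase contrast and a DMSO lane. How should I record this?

**Best answer:** You are considering one drug's stopping time for another, which can hide a late response. That causes an error when "nothing yet" is taken to mean "nothing ever".

It would spoil a measurement of σB induction. The reporter is half-maximal after about 20 minutes in 40 µM CCCP, and then declines, but needs about 190 minutes in your drug and should be scored on its later plateau.

Your question, however, is about elongation in the first hour. σB may well climb after you stop, but that cannot change how much the cells have already grown.

Use your normal movie length. Record a pre-drug baseline, then take phase images every few minutes until an hour after arrival. Fit log length against time between divisions, and compare the change in rate with the DMSO lane.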